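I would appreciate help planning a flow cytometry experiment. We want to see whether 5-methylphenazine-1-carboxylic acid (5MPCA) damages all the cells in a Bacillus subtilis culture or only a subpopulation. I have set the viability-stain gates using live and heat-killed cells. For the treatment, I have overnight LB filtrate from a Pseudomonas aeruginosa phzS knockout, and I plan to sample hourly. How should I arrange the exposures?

A quick run could credit 5MPCA with membrane damage caused by other Pseudomonas products, or label unexposed cells as tolerant. Knockout supernatant may contain hardly any 5MPCA. Not every lab finds this, so test yours.

Make the treatment in E. coli K-12 instead, expressing phzA-G, phzM and phzS with a frameshift at nucleotide 998 constitutively from a low- to medium-copy plasmid. Prepare empty-vector, phzA-G-only and intact-pathway strains too. Shake all four overnight in LB at 30 °C. Selection preserves yield, so retain it if your Bacillus tolerates the antibiotic, and equalize carryover.

Clarify for five minutes at 7,000 × g and filter through 0.22 µm. Verify production by positive-mode LC-MS in 50% methanol, looking within 10 ppm of m/z 239.0815.

Immediately before exposure, bring every filtrate to 5 mM dithiothreitol, which strengthens the activity. Titrate dithiothreitol alone for effects on viability and staining. Expose cells to undiluted filtrate and twofold dilutions in shaken flasks, because activity needs oxygen. Compare matching control dilutions, and report damage as caused by the mixture of 5MPCA and its derivatives.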